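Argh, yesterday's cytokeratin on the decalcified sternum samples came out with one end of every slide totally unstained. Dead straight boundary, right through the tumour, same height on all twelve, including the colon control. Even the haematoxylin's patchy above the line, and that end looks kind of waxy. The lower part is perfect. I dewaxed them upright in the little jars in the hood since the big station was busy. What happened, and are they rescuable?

The xylene in the little jars was almost certainly too shallow, so the top of each section never dewaxed. The straight line is the liquid level, and the wax above it kept out both antibody and haematoxylin. The colon control doing the same thing clears your decalcification. To confirm, stand a slide beside the jar and compare the boundary with the fill level.

They're probably rescuable, although if the blocks have tissue to spare, recutting is quicker and gives a more trustworthy result. Either way, don't read the unstained ends as negative.

For a rescue, scan or photograph the slides first, then try the colon control and one sternum. Soak off the coverslips in xylene without prising them. Give them three changes of fresh xylene, five to ten minutes each, with the tissue fully submerged, then two changes of absolute alcohol, followed by 95%, 70% and water. Water should sheet evenly across the slide. If it beads at that end, go back through the alcohols to xylene.

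Then repeat the retrieval, peroxidase block, cytokeratin, detection and counterstain. The waxy end won't have been properly retrieved, so you can't skip that step. Decalcified bone may lift on a second heating, so avoid vigorous boiling and rinse gently. If the trial section starts to go, retrieval overnight at about 60°C is gentler, but check it on a control first.

The existing DAB will stay put, and the lower part may come out darker after two rounds. That's usually acceptable for deciding whether tumour is cytokeratin positive, provided the rescued end of the control stains properly. Use fresh sections for intensity scoring or image analysis, or if the rescued area stays patchy.

Next time, fill every jar, including the alcohols, to about a centimetre above the highest tissue, and mark that level on the outside. Keep the lids on in the hood, and remember that the level drops when you run fewer slides.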